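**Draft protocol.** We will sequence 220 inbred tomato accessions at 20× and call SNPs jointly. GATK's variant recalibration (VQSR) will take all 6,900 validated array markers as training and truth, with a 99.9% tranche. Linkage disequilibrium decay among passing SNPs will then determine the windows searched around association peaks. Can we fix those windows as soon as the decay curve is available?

**Comments.** Shallow coverage is the customary objection to such curves, but 20× is ample for inbreds. My concern is that examples chosen for being real are also assumed to be well measured. A filter obliged to keep badly measured examples tends to let similar-looking errors through.

Here, array markers with poor read evidence would lower the tranche cutoff and probably teach the model to accept artifacts. False SNPs correlate weakly with their neighbours, so decay would look too fast and your windows would be too narrow. Clean the markers against your own calls before fixing any window:

1. Pull the marker records, with annotations, from the raw joint calls.
2. Discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3.
3. Recalibrate the raw callset using the remainder for both training and truth.
4. Compare decay with a hard-filtered benchmark from your deepest samples, and try stricter tranches if yours is still faster.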